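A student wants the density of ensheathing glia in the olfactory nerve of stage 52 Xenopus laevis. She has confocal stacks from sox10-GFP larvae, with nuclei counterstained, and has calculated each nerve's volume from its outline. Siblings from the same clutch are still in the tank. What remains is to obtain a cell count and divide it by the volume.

The usual approach divides GFP-positive cells by volume, which wrongly assumes that this reporter labels most of the glia. Any marker gives a count C = pN + B, where N is the true glial number, p is the fraction labeled, and B counts other labeled cells.

Here, sox10-GFP marks a few round, largely superficial cells of unknown identity. Thus p is near zero for the wrapping cells, and C could be mostly B. Anti-GFP only brightens existing GFP, so the count stays low.

A useful marker must instead reveal elongated cells around axon bundles at every depth. Vimentin does so, labeling some 300 per nerve.

She should therefore label the siblings' axons with dextran, fix for one hour about three days later, and stain 300 µm horizontal slices for vimentin (1:250, two nights, 4°C) and nuclei. Once cross-sections confirm wrapping, density equals the number of fusiform vimentin-positive cells divided by the volume imaged.

Fibroblasts may still contribute to B, so the identification remains putative. Because laboratories report mixed results, she should check both markers side by side.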